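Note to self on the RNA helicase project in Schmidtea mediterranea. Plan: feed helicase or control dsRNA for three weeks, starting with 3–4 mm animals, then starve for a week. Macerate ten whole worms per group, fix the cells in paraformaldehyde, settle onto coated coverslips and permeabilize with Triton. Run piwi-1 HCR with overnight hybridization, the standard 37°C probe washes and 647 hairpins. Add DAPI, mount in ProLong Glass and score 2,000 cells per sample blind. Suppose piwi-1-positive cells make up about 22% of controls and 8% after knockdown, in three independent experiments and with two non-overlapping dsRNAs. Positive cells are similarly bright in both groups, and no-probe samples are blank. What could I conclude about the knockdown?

The measurement is the share of recovered cells with detectable piwi-1 RNA, and it falls from 22% to 8%, a drop of nearly two thirds. With 2,000 cells per sample, counting error is under one percentage point. Three independent experiments and blind scoring make chance or scorer bias unconvincing, and two non-overlapping dsRNAs make an off-target effect unlikely.

Could the staining mislead? Blank no-probe samples argue against autofluorescence and spontaneous hairpin amplification. They don't test probe specificity, but 22% is plausible for neoblasts. A general decline in transcript level or probe access should leave the remaining positives dimmer, and yours are similarly bright. Formamide washes, Triton and mounting are shared between groups and give no obvious reason for a selective loss.

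Then there is the denominator. For unchanged neoblast numbers to produce this result, other cells would have to increase more than threefold, which is implausible over four weeks without conspicuous growth. Whole worms avoid regional sampling bias, and the matched week of starvation limits feeding effects, although sick animals may have eaten less earlier. Modest size differences should not produce so large a shift. Selective loss of fragile knockdown cells during maceration is possible, but nothing here points to it.

The real limit is interpretation. Cells could have died, divided less, differentiated or switched off piwi-1 entirely while persisting. An endpoint count cannot distinguish these, nor show that the helicase acts within neoblasts rather than through surrounding tissue.

I would conclude that helicase knockdown substantially reduces the proportion of piwi-1-positive cells, most likely because the helicase is needed to maintain the neoblast pool. Given those results, I would be highly confident of the reduced proportion and reasonably confident of true depletion, while claiming no mechanism. Before writing that neoblasts are lost, I would do one whole-mount stain for an independent neoblast marker such as h2b, which tests both marker silencing and loss during maceration.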